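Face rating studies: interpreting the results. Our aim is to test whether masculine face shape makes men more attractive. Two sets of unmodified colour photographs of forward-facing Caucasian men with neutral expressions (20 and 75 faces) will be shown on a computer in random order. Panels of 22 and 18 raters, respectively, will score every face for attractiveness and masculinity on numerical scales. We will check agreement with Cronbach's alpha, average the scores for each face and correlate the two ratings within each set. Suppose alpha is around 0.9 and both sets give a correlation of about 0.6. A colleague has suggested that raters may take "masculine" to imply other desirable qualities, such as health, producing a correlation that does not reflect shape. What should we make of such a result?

The quantity of interest is face shape, so it helps to follow it to the final number. In an unmodified photograph, shape arrives together with skin colour, texture, stubble, apparent age and body fat. The rater then compresses all of these into a single impression of masculinity, which may also absorb health or general good looks. Averaging removes individual raters' noise but preserves any associations that they share. At no step is shape separated from the rest.

The colleague's concern is therefore about a shared bias, which an alpha of 0.9 cannot detect. Raters who all read healthy skin as both masculine and attractive would agree very well. The second set would reproduce the same bias, so replication does not remove it either.

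To explain the whole correlation, a common impression would need to correlate at about 0.77 with each rating. That is substantial, but credible for averaged judgements of the same photographs, particularly when the same people give both scores and liking a face can directly raise its masculinity rating. Even a smaller overlap would badly overstate the role of shape. Within one sex, variation in masculine shape is fairly limited, while differences in skin and grooming are conspicuous, so this is likely to be a large part of the result.

The finding would show that men who are perceived as more masculine are also rated as more attractive, with about 36% shared variance. It would not show that masculine shape causes attractiveness, and the association with measured shape is likely to be much weaker, possibly near zero. To address that aim, landmark the faces, score each along an axis derived from male and female reference faces, and relate this score to attractiveness alongside measured skin colour and age. Manipulating shape while holding colour and texture constant would then test causation.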